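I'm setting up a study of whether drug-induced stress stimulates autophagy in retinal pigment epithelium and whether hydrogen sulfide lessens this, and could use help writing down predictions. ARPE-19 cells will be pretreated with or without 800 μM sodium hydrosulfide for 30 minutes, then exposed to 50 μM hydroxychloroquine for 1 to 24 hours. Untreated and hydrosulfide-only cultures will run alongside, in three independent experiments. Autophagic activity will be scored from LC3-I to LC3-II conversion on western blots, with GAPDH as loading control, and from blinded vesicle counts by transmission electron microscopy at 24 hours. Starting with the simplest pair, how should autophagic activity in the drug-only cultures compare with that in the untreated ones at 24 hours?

My first expectation is that the drug-only cultures will show more LC3-II and more vesicles. Suppose I called that stimulated autophagy and proved wrong, despite even GAPDH, quiet untreated cells and agreement between blot and microscopy. Where would the error have entered?

Both readouts measure how much autophagic material is present, which depends on removal as well as formation. Hydroxychloroquine is a weak base that accumulates in lysosomes, raises their pH and impairs autophagosome fusion and degradation. LC3-II and vesicles therefore pile up even if formation never increases, and none of the planned controls separates those possibilities. Is the block large enough to matter? At 50 μM for 24 hours, I expect it to dominate, since this is the sort of exposure used deliberately to inhibit autophagy. Swollen lysosomes could further inflate the vesicle counts. Lysosomal stress may prompt some compensatory formation, but that would not restore degradation.

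So I would predict markedly higher LC3-II and vesicle counts in the drug-only cultures, but lower autophagic activity, meaning less completed degradation, than in untreated cultures. The planned scoring would point the wrong way, and a reduction with hydrosulfide could mean either less formation or restored clearance.

I would run each condition with and without bafilomycin A1, at roughly 100 nM for the final two to four hours. Untreated cells should gain LC3-II, while drug-treated cells should gain little more. I would also expect p62 to accumulate and an mCherry-GFP-LC3 reporter to show mostly yellow puncta. To study stimulation, I would choose a stressor that leaves lysosomes working.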